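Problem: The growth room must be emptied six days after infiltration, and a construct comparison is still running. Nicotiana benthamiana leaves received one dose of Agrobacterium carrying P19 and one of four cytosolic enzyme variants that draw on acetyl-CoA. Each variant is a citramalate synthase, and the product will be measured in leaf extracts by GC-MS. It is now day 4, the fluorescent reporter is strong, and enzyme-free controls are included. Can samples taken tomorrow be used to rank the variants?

Yes. Harvest on day 5 as planned.

A harvest this early causes trouble when the product is poly-3-hydroxybutyrate (PHB) made in the cytosol. That polymer accumulates so slowly that it can be undetectable while reporters are at their peak, and it calls for re-infiltration on day 5 and sampling on day 13. Your enzymes make citramalate, a soluble product formed in one step and measurable by day 5. Sharing a compartment and a precursor with the PHB pathway is no reason to adopt its schedule.

Collect the infiltrated areas from all variants and controls in the same session, taking leaves of comparable age. Weigh the samples, freeze them promptly and run your usual extraction for soluble metabolites with an internal standard. Calibrate against authentic citramalate and express the results per unit of tissue mass.

As in any comparison, check that the reference variant lies above the controls and the quantification limit, then rank the variants using their biological replicates. You need no second infiltration, and the room can be cleared on time.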